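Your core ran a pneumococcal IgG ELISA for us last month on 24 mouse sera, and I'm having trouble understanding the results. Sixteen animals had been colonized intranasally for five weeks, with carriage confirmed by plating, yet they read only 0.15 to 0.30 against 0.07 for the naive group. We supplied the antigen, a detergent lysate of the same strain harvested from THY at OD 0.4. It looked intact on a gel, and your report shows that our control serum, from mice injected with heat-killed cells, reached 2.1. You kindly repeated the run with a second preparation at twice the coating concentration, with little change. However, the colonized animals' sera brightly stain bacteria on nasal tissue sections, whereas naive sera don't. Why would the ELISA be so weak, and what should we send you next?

The likeliest explanation is that your lysate contains little of what the colonized mice responded to. Pneumococci in the nasopharynx grow in biofilm-like communities and express a different mix of proteins from log-phase cells in THY, so broth lysate can understate the response. Your control mice were presumably injected with broth-grown cells, so their 2.1 shows that the assay works for those antigens. The tissue staining, and the lack of improvement with more coating, both fit this mismatch.

There are two other reasonable possibilities. The antibodies may recognize capsule or native surface epitopes, which a detergent lysate presents poorly. Colonization also induces less serum IgG than injection, and staining can look bright if it uses more concentrated serum or a secondary that also detects IgM and IgA.

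The quickest check is to stain intact THY-grown cells alongside your sections, with the same fixation, serum dilution and IgG-specific secondary. Dim broth cells point to growth conditions, while bright ones point to extraction or capsule. If the sections also fade at the ELISA dilution, suspect titer or isotype.

For the next run, please send:

- The same strain grown as a biofilm. Dilute 1:100 into THY in polystyrene dishes, leave for 24 hours at 37°C in 5% CO₂, wash gently twice with PBS and collect the adherent layer. Check biofilm formation with crystal violet first. Poor formers give little extra signal, so include a strong former such as TIGR4 if needed.
- A matched THY culture at OD 0.4. Lyse both cultures identically, keeping detergent low and equal, and supply about 200 µg of protein each, plus washed, killed whole cells.
- Purified capsular polysaccharide of your serotype, if available.
- About 20 µL of each serum, plus your control serum and some original lysate.

We would coat both lysates at 2 µg/mL, titrate pooled sera from 1:25 to beyond 1:1,000, then test every mouse on both at an unsaturated dilution. Higher biofilm readings, with naive sera staying low, would support the mismatch.

Dish biofilms only approximate those in the nose. If separation stays poor, try detergent-free sonicates at 5 µg/mL, or biofilms grown for 48 to 72 hours at 34°C in chemically defined medium on fixed epithelial cells. Change that medium about every 12 hours to limit autolysis, and include a mock preparation without bacteria. Failing that, we can try recombinant PspA, PspC and PsaA, or you can obtain endpoint titers from the tissue staining that already works.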